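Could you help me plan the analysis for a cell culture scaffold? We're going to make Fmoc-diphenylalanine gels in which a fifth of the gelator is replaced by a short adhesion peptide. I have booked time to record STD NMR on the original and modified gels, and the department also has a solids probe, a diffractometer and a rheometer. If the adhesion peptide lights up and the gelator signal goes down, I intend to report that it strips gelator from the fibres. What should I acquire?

Add a third sample containing gelator alone at 80% of the original concentration, and measure dissolved gelator as well as STD. In phenylalanine gels, an amino acid can produce the pattern you describe while joining the network. Whether your gelator behaves that way is not established, so test for released material before reporting any.

First, prepare the third sample and the modified gel in D₂O with the same pH, gelation procedure and ageing time. This pair is your main comparison, since both contain equal amounts of gelator.

Second, integrate the gelator's solution proton peaks against a coaxial standard, with a 10-second recycle delay. Net stripping should leave more gelator in solution.

Third, choose a saturation frequency at which only the network resonates, trying 0 ppm first, and put the reference at 40 ppm. At 298 K, collect saturation times from 0.25 to 6 seconds. Convert the reference and saturated intensities to STD = (I₀ − Isat)/I₀, then fit STD(t) = STDmax[1 − exp(−kt)]. Compare initial slopes, STDmax × k, which reduces distortion from relaxation and rebinding.

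Fourth, read the two measurements together. If the gelator slopes agree to about 10%, put the fall down to dilution or noise. If the modified gel has a lower slope and more dissolved gelator, test it for softening. If its slope is lower with no extra dissolved gelator, net stripping is unlikely.

Fifth, record carbon-13 cross-polarisation magic angle spinning spectra of the wet gel, starting with 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay. Broad adhesion peptide peaks with STD similar to the gelator's support incorporation, while absent peaks and weak STD suggest surface contact. Use powder diffraction to look for separately crystallised peptide.

Finally, put the matched pair on the rheometer, and base your statement about scaffold stiffness on those readings.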